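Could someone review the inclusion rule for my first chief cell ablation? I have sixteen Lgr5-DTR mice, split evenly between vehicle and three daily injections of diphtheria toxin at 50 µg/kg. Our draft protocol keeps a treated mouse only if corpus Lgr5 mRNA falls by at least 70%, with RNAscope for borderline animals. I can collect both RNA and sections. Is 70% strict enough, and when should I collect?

Base inclusion on the loss of chief cells stained for gastric intrinsic factor (GIF). Any rule requiring lower Lgr5 could reject your best-ablated animals, because on this schedule Lgr5 can show no decrease even when chief cells are almost gone.

Lgr5 responds to Wnt signaling. Chief cell death raises stromal R-spondin 3, which probably drives Lgr5 up in survivors while you are still dosing. Relaxing your cutoff won't help, and RNAscope will find transcripts in the remaining gland and isthmus.

Here is a replacement protocol.

1. Collect about 24 hours after the final injection. Markers start returning by day three, and recovery may be complete in a week.
2. Fix the same corpus region from every mouse, saving neighboring tissue for RNA.
3. Perform GIF immunofluorescence with GSII lectin and Ki67 costaining.
4. Count GIF+ cells per gland, using only vertically sectioned glands. Tally GIF+GSII+ cells separately, as they may be transitional or regenerating.
5. Compute each mouse's depletion as 1 − (its GIF+ cells per gland ÷ the vehicle mean).
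6. Accept near-complete loss of basal GIF+ cells, provided controls retain theirs. There is no validated cutoff, so begin around 80–90% and settle it in a pilot.
7. Verify on histology that chief cells are missing, since a cell can lose a marker without dying. Look for increased Ki67 in adjacent survivors.
8. Use the RNA as supporting evidence, expecting lower Gif and higher Rspo3.

A mouse that passes these checks stays in even with unchanged Lgr5. One with an intact GIF+ compartment probably had a failed ablation.

The flat Lgr5 response rests on little evidence, and not every lab sees it. Measure Lgr5 beside the counts in your pilot to learn how your colony behaves, and repeat that comparison if you change the schedule or genetic background.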